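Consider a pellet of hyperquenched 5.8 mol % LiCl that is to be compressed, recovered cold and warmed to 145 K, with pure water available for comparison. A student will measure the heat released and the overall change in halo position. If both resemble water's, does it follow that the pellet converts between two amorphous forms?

Net heat and halo shift depend on end states, so relaxation can reproduce both. Two forms, however, should have two glass transitions.

Therefore expose the lower one: anneal to 175 K at 1.9 GPa, unload at 140 K to 0.15 GPa, and quench to 77 K. Expansion erases the dense state, so use the first scan (30 K/min), not the 140 K rescan step. Because labs' findings differ, check against identically treated water.

If water alone shows the 120 K step, and the pellet's halo drifts during warming without jumping, conclude probable relaxation.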